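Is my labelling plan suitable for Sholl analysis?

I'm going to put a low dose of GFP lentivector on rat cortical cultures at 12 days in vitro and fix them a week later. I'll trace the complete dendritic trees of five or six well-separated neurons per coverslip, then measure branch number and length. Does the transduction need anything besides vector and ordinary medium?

No, your plan suits the job. Delivery to established cultures becomes a concern when you need a large share of the neurons to express something and cannot transduce at plating. In that situation, adding bovine testicular hyaluronidase (Type I-S) at 10–30 U/mL with the vector increases the share, and the enzyme alone causes no measurable rise in death at those levels.

You want five or six isolated cells per coverslip, so leaving most neurons dark is useful. Labelling more would produce overlapping dendrites and make it harder to assign each branch to its cell. It also has yet to be shown that the enzyme preserves neuronal shape, which is exactly what you are measuring.

Try a few vector dilutions on spare coverslips, and look for one that gives separate neurons with GFP visible out to the dendritic tips. If neighbouring trees cross, dilute further. Then use that dose in ordinary medium, without enzyme, and trace as planned.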